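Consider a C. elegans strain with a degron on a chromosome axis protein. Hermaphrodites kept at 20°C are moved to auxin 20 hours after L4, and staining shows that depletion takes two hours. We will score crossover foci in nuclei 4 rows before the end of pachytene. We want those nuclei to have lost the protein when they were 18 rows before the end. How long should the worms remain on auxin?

A nucleus reaches its scoring position by crossing successive rows. Let x count rows back from the end of pachytene, where rows narrow to two nuclei, and let v(x) be its speed. A short distance Δx takes Δx ÷ v(x) hours. Adding these intervals and the depletion lag gives

exposure = lag + Σ(Δx ÷ v).

If v were always one, travel time would equal row count. But that figure comes from nucleotide labeling, which marks a broad S-phase population and averages its progress from meiotic entry. Fast early movement masks slow later movement. Locally, v is about 1.2 rows per hour through early pachytene, 0.79 between x = 20 and 12, and 0.57 below 12.

Our path therefore has two terms. Moving from 18 to 12 takes 6 ÷ 0.79 = 7.6 hours, and moving from 12 to 4 takes 8 ÷ 0.57 = 14.0 hours. With the lag, the worms need about 24 hours on auxin.

Inverting the relation shows what the usual rule would cost. It prescribes 14 hours plus the lag. In 14 hours, the scored nuclei cover only 0.57 × 14, or eight rows. They would have lost the protein at row 12, with mid-pachytene already behind them.

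To express the start as a fraction of pachytene, use 1 − 18 ÷ L, where L is its length in rows. Because L grows during treatment, count it in age-matched gonads at onset and dissection, and report both fractions.

The values of v come from small samples without auxin, but the definition of speed supplies a check. Photoconvert three rows of Dendra2-tagged H2B at 405 nm, keep the worms on auxin for about 10 hours, and divide the band center's travel by that time. Measure each segment in at least five gonads, with biological replicates. Failing that, dissect at about 21, 24 and 27 hours.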